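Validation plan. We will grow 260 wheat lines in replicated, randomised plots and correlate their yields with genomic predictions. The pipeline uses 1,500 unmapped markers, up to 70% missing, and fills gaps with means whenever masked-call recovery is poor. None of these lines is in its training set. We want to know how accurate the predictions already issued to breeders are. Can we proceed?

Comments. The pipeline rejects imputation on marker-level scores although prediction combines markers. That can forfeit accuracy, probably because weak signals count collectively. With gaps this extensive, forests might beat means despite near-zero R², and anyone choosing an imputer should compare cross-validated trait predictions.

This trial, however, assesses numbers already issued. Any accuracy lost through mean filling is part of what it should measure, and a better imputer cannot change how good those numbers are. The plan is ready.

1. Retrieve the predictions exactly as issued.
2. Run the trial as drafted.
3. Report the correlation with yield and its confidence interval.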